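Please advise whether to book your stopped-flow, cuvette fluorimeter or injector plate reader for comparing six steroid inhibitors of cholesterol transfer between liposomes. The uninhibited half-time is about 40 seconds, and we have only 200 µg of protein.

Book the injector plate reader. A 40-second half-time is slow enough for it, and small wells will stretch your protein across six dose-response curves. Stopped-flow offers speed you don't need and loses material in priming.

Assuming a domain of about 25 kDa, you have 8 nmol. A 100 µL well at 200 nM uses 0.5 µg, so six compounds at eight concentrations in triplicate, plus controls, take about 85 µg. Check this against the concentration that gave your 40-second half-time, because at 1 µM the same design exceeds your supply. In that case, use 25 to 30 µL in 384-well plates if the injector allows, or use less protein and read for longer.

Mix inhibitor with acceptor liposomes for two minutes, add protein and preincubate for about 15 minutes, then inject donor liposomes, which keeps protein out of the injector's dead volume. Use black nonbinding plates at a fixed temperature, threefold inhibitor dilutions from about 30 µM as solubility permits, and constant DMSO at 1% or less. Read every 2 to 3 seconds for about five minutes. Inject and read single wells or small groups, since a whole-plate cycle would miss the early part of the curve. In groups of four, the series takes around four hours, so book a day to include a pilot.

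Include vehicle and no-protein controls, plus each steroid at its top concentration without protein, as steroids can alter membranes or fluorescence. Compare fitted rates, because inhibited reactions can eventually reach the same plateau. Keep total lipid and addition order identical, since partitioning into liposomes shifts apparent potency. With Aster domains, premixing protein and steroid without liposomes can cause a lag, probably while the steroid moves into membranes, so initial rates overstate inhibition. If pilot traces start flat and then accelerate, read for longer and extend the steroid's incubation with liposomes before comparing rates.

The cuvette fluorimeter is better if your readout is dehydroergosterol and the pilot shows weak ultraviolet performance on the reader. Use a 100 to 150 µL microcuvette, mix by hand within about five seconds, and compare all six at two concentrations before titrating the best. Save stopped-flow for following up binding events that finish within a few seconds.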